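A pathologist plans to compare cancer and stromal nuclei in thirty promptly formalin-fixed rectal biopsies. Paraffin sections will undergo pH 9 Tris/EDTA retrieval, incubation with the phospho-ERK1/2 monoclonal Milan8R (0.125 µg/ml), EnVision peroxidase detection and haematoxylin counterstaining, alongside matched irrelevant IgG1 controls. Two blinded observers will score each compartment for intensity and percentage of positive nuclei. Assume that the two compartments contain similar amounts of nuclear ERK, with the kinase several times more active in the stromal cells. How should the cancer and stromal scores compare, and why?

Consider what an ERK molecule goes through once the biopsy is taken. Its phosphates turn over within minutes, so loss of blood supply can let phosphatases strip them, while wounding can briefly stimulate the pathway. In a large resection, that interval can rewrite the pattern. In a small, promptly fixed biopsy, formalin reaches the cells quickly, and neighbouring cancer and stromal cells share the same wait. They need not respond identically, but erasing a several-fold difference would take a large, selective change. I would expect at most some weakening towards the centre or artefact at crushed edges.

After fixation the enzymes are inactive, and the phosphothreonine and phosphotyrosine of the activation loop generally survive processing and pH 9 retrieval. The molecule then meets the antibody. If Milan8R also bound unphosphorylated ERK or other exposed sites, the two compartments could look alike, and your irrelevant IgG1 would not reveal it. However, that binding would have to rival the specific signal, which is unlikely for a phospho-specific monoclonal at only 0.125 µg/ml. Retrieval exposes the site but does not supply the phosphates the antibody recognises. A phosphatase-treated section would confirm this if you want a direct control.

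Finally, peroxidase deposition and visual scoring compress differences at the strong end. To hide this contrast, even the less active cancer nuclei would have to stain near the maximum, which is also unlikely with such a dilute antibody.

You should therefore see higher scores in stromal nuclei than in cancer nuclei, with stronger staining and probably a larger percentage positive. The antibody reports the dual phosphorylation that activates ERK, so with similar total nuclear ERK, the more active compartment holds more epitope. The paired difference should be clear in most biopsies, although the score ratio need not match the fold difference in activity.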